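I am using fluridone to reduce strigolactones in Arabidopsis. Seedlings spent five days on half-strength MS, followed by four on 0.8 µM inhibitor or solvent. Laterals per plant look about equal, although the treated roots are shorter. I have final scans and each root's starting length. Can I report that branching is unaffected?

Not yet, because equal totals can conceal a gain and a loss. This treatment adds laterals to the root already present, probably through a brief auxin surge, while suppressing them on subsequent growth.

Reopen the scans and trace each starting length downward from the root–shoot junction. That point approximates where the tip was at transfer. Record emerged laterals and length on either side, then compare upper segments with control upper segments, and lower with lower. A higher upper count cannot come from dividing by a shorter root. Keep both comparisons, since the lower segment alone would suggest pure inhibition.

Next time, dot the tip positions on the plate and scan daily. Days three to four should suit scoring, but verify that on your medium. Later endpoints increasingly reflect carotenoid deficiency.

Before crediting strigolactones, add back GR24 and put strigolactone mutants on the inhibitor. If the mutants respond normally, as expected, that explanation is unlikely. Also assay auxin in excised roots within the first day.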